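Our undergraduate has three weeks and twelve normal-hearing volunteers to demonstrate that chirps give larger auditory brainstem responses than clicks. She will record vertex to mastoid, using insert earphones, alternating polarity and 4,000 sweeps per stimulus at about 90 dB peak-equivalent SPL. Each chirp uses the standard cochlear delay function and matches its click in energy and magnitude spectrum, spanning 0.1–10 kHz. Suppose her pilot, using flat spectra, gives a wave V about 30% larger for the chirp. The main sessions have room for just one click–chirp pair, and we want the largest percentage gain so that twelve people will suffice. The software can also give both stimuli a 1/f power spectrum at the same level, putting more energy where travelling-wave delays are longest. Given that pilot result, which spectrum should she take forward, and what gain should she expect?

The argument for 1/f is attractive. A flat spectrum puts about 90% of its energy above 1 kHz, whereas 1/f puts half below it. A click recruits those low-frequency regions late and out of step, so there ought to be more for the chirp to recover. But that assumes each frequency acts mainly at its own place in the cochlea, which is most nearly true at low levels.

Could the pilot gain itself be misleading? Energy and spectrum are matched, so the chirp is not simply supplying more sound. Insert earphones and alternating polarity deal with most stimulus artefact, and 4,000 sweeps is a reasonable average. A pilot estimate will be noisy, but I see no reason to distrust its direction.

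What the matching leaves different is the order of arrival. The click delivers everything together, while the chirp delivers its low frequencies several milliseconds early. At 90 dB peak-equivalent SPL, typically around 55 to 60 dB above click threshold, those low frequencies can also excite more basal regions as they pass. Basal fibres may then fire early and be partly adapted when their own frequencies arrive, which smears the response. This spread of excitation is a main reason chirp advantages shrink at higher levels.

Changing to 1/f strengthens exactly that early portion. At equal total energy, it adds about 9 dB at 250 Hz and removes about 6 dB at 8 kHz. The click also gains low-frequency energy, but any basal excitation from it remains closely synchronised, so it does not pay the same penalty. Better apical recruitment could still win, but there is a real risk that the percentage gain would shrink, and the flat pilot gives you no evidence that it would grow. With one pair and three weeks, I would not stake the project on it.

She should take the flat spectrum forward and expect a gain of roughly 30%, allowing that the group mean may be nearer 20%. Twelve paired comparisons should have a good chance of detecting that. I am fairly confident in the choice, and less so in the exact gain.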